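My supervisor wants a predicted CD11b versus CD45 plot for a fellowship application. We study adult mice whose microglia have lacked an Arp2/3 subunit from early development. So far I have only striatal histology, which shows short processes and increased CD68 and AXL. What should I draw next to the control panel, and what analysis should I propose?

Most people would draw a single cloud shifted up and to the right, as in inflammation. Your histology does not support that, because these cells can gain activation markers while losing identity markers to differing degrees.

Draw two mutant clouds, both CD45-low. Place one near the control position and the other markedly lower on CD11b. Label the figure as a hypothesis, since the pattern is known from only one model and a slight CD45 increase remains possible.

Propose gating viable CD45-positive singlets that are negative for CD3, CD19, Ly6C and Ly6G. State that you will examine all CD11b intensities, using a fluorescence-minus-one control, before placing boundaries. This matters most, because a conventional bright gate could remove the second cloud. Avoid requiring TMEM119 or P2RY12, which may also fade.

If both clouds appear, your readouts for each mouse are the fraction low/(low + high) and each cloud's CD45 and CD11b intensities. Offer confirmation in sections by scoring CD11b among IBA1-positive cells, once IBA1 has been checked against PU.1 in both genotypes.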